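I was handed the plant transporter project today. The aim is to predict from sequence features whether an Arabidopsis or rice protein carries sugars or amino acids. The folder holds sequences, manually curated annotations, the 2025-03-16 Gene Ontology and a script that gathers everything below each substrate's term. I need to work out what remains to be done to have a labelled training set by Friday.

My first thought is to trust the curation, but that only supports protein-to-term assignments. The script also trusts every is_a link. In this release, one leads from glutamate-gated channels (GO:0004970) up to amino acid transporters (GO:0015171), so plant glutamate receptor-like channels could become false positives.

I'll therefore read the contributing definitions first and ask whether the substrate itself crosses the membrane. Opening a gate doesn't qualify. I'll subtract that branch and any similar misfits, and only then collect proteins by their direct annotations to the terms I've kept.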